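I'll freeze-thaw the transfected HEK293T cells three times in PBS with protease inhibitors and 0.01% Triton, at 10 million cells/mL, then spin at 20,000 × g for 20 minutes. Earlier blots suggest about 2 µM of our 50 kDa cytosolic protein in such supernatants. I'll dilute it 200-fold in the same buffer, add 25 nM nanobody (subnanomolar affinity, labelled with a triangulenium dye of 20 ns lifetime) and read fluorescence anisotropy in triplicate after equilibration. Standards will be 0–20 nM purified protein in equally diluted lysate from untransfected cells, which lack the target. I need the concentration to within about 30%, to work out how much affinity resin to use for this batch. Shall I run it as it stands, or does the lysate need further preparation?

Your 200-fold dilution should give about 10 nM target against 25 nM nanobody. With subnanomolar affinity, nearly all the target will be bound, occupying about 40% of the probe. That puts you mid-curve, and the standards cover up to 4 µM in the original supernatant, so the blots could be out by nearly twofold without taking you off scale.

The next question is whether binding changes the anisotropy enough. A 15 kDa nanobody has a rotational correlation time of roughly 6 ns, and the 65 kDa complex roughly 25 ns. Your 20 ns lifetime suits that range, taking the anisotropy from about a quarter of its limiting value to a little over half. Even allowing for dye wobble, I would expect a full change of around 0.05 to 0.1. A 30% error in concentration corresponds to 12% of that span, or 0.006 to 0.012, compared with typical reading precision of a few thousandths.

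As for the lysate, 10 million cells/mL should yield around 1 to 2 mg/mL protein, which becomes 5 to 10 µg/mL after dilution. That is far too little to affect viscosity, and scatter and autofluorescence should be small after the spin. Any remaining background or nonspecific binding is shared by your standards, as are effects of Triton and any change in dye brightness on binding.

What the standards cannot match is target held in larger structures, which would give more anisotropy per bound nanobody. However, the spin removes large aggregates, the protein is cytosolic rather than vesicle-bound, and dilution to 10 nM favours dissociation of weak complexes. A stable partner could raise the response, but nothing you describe points to one, and the gain flattens as tumbling becomes slower than the fluorescence decay. Incomplete extraction doesn't matter either, because you are measuring the supernatant that will go onto the resin.

I expect this to meet your 30% tolerance. Run it as it stands, with no further lysate preparation.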